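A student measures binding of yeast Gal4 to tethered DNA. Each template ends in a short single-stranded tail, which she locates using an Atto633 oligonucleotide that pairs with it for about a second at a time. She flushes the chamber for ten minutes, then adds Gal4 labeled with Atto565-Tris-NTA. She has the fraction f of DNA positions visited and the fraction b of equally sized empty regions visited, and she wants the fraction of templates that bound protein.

A position stays dark only if it receives neither true binding nor a background event. Let these have independent probabilities p and a. Then 1 − f = (1 − p)(1 − a), which rearranges to p = (f − a)/(1 − a).

The question is whether empty regions provide a fair estimate of a. They may not when a mapping dye remains on the DNA, because that dye can attract the protein's label. There is qualitative evidence of this for Atto633 and Atto565-Tris-NTA. In that case a exceeds b, and since even a bleached dye stays attached, one cuts it off at a restriction site built into the primer.

Here the dye belongs to an oligonucleotide that lets go within seconds, and the long flush carries it away before Gal4 arrives. Neither dye nor bleached remnant is left on the templates, so digestion would accomplish nothing.

She can therefore set a = b as usual and report p = (f − b)/(1 − b), using drift-corrected positions and the same radius and observation time for both fractions.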